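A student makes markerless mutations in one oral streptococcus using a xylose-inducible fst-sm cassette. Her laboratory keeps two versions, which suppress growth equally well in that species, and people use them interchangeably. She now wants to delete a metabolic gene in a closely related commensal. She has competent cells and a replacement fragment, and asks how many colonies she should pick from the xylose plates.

**1. Can she take the number from her earlier work?**

No. Equal performance in one host can hide a thousandfold gap in another. A single repressor residue is enough: in Streptococcus gordonii, XylR(A7T) supports selection and XylR(A7S) gives virtually none. Few strains have been examined, so she must test hers, treating total failure as a real possibility.

**2. What should she do before picking anything?**

She should sequence each version's repressor, promoter, ribosome binding site and toxin gene, then insert both separately at the intended site in the new host. For several clones of each, she plates dilutions and divides uninduced CFU/mL by induced CFU/mL to get R. A usable version reaches 1,000 and grows normally without xylose.

**3. How does R determine the colony number?**

If a fraction f of cells undergo replacement, about p = f/(f + 1/R) of colonies are correct. Picking ln(0.05)/ln(1 − p) gives 95% odds of finding one. For f = 0.001, that is five at R = 1,000. Near R = 1 it is thousands, so she should switch versions.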